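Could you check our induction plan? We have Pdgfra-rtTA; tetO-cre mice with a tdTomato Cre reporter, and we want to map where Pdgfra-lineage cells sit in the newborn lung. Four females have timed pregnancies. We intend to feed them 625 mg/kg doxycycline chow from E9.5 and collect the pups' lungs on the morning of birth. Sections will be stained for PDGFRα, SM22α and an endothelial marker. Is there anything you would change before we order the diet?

Your plan is sound, and maternal chow is the right route.

Delivery becomes a concern when labeling has to begin after birth. Newborns do not eat chow, and milk probably carries too little doxycycline, so those experiments call for injecting the pups as well as feeding the dam. Your labeling window runs from E9.5 to birth. The embryos receive the drug across the placenta throughout it, so nothing depends on milk and no injection is needed.

1. Confirm the plug dates, and leave one female on ordinary chow to provide undosed pups of the same genotype.
2. At E9.5, replace all food in the other cages with the 625 mg/kg diet. Check that the females keep eating and gaining weight.
3. Collect lungs on the morning of birth, genotype the pups, and process dosed and undosed tissue together.
4. Examine the undosed lungs first. They should contain only rare tdTomato-positive cells. Widespread signal would mean that recombination is occurring without the drug.
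5. Measure efficiency by dividing the number of cells positive for both PDGFRα and tdTomato by the number of all PDGFRα-positive cells.
6. Map the labeled cells and score their fate separately. For each marker, divide the number of labeled cells carrying it by the number of all labeled cells. Calculate these values for each pup, and record its litter.

When you interpret the map, remember that the label marks cells that expressed the driver at any time during exposure, along with their descendants. Embryonic induction captures lineages that postnatal induction does not, so a small share of labeled endothelial cells would be unsurprising. Describe the population as the embryonic Pdgfra lineage, and go ahead with the order.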